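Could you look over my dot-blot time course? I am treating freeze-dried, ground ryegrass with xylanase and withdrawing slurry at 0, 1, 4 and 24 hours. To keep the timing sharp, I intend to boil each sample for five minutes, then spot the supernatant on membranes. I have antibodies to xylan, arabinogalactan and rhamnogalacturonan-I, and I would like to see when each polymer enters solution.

Replace the boil with an ice bath for your arabinogalactan and rhamnogalacturonan-I blots. Grass that has had no pretreatment releases these polymers even without enzyme, and heat can take much of their signal out of solution, most likely by precipitating proteins they are linked to. That happens in the tube, so a blot is as exposed as an ELISA. A uniformly boiled series could look tidy while reading low throughout.

Give each withdrawal 5 minutes on ice and 15 minutes at 4,000 × g and 4 °C. Filter it cold through a low-binding 0.2 µm membrane, then snap-freeze portions for −80 °C storage. Thaw them on ice and spot equal volumes.

Take replicate no-enzyme samples at each time and boil an extra set. Support for this precaution is still slim, so let that comparison decide which antibodies tolerate heat.

Chilling leaves xylanase intact. Spot clarified control plus soluble xylan, with and without freshly added enzyme. If enzyme weakens the spot, use heat-inactivated portions for the xylan blot alone.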